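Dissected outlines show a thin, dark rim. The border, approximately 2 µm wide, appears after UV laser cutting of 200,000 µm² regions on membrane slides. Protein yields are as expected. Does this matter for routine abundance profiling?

No, a rim that thin shouldn't matter for routine abundance profiling. It is the normal mark of UV cutting, where the laser alters a narrow strip of tissue and membrane, and your expected yields support carrying on.

A compact 200,000 µm² region has a perimeter of about 1,600 to 1,800 µm, so a 2 µm border accounts for less than 2% of its area. Even if all the protein in that strip were lost, the effect would be smaller than ordinary preparation variability, and similar across comparably shaped samples.

Keep your current settings and use them for all the groups you're comparing. If the rim becomes noticeably wider, refocus the laser on a spare area and use the lowest power that cuts cleanly. It would mainly deserve attention if you moved to single cells or very narrow strips, where you could offset the cut a few micrometres outside the target.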